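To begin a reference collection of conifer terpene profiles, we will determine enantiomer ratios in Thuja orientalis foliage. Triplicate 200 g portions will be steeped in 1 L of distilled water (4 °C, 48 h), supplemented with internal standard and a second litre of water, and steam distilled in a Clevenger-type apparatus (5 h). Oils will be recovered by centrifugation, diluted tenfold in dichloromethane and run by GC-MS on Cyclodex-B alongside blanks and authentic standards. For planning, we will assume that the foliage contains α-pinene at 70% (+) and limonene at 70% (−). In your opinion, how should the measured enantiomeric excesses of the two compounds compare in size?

Let's put 70 minus 30 on the board: each compound starts at 40% enantiomeric excess. Now suppose we get a wrong answer despite clean blanks, resolved standards and good internal standard recovery. Working backwards, we reach the pot, because none of those controls tracks the stereochemistry of terpenes in hot foliage.

Could boiling racemise them? We would need to break bonds or form carbocations, which takes considerably more heat or acid than a mildly acidic leaf infusion at 100 °C provides. Both hydrocarbons also distil early, spending much of the five hours in the cool trap. Evaporation and incomplete recovery remove mirror images equally.

Could one feed the other? Acid can convert (+)-α-pinene into (+)-limonene, eroding limonene's (−) excess. If pinene is roughly ten times as abundant, converting 1% of it into limonene would lower that excess to about 33%. But pinene barely dissolves in the water where the weak acid resides, and it leaves quickly once released, so we would expect considerably less conversion.

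We should therefore measure excesses of about equal size, roughly 40% each, favouring (+)-α-pinene and (−)-limonene.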